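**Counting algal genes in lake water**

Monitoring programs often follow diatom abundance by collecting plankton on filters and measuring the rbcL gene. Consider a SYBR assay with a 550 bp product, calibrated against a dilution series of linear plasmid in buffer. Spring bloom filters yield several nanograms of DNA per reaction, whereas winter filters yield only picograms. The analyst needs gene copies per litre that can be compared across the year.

Such comparisons require similar amplification efficiency in all wells. For products of roughly 350–720 bp, reactions with very little total DNA can fall well behind richer ones. Plasmid standards then reach the threshold late, and bloom samples are assigned too many copies. The calibration slope may give no warning.

The remedy is to include a carrier, meaning DNA without primer binding sites, at about 0.05 ng/µL of final reaction. It goes into the common master mix, so that winter samples and blanks receive it along with the standards.

Verification uses individual amplification curves. Export readings without baseline subtraction, normalized to ROX if applicable, and estimate each baseline with suitable software. The slope of log10 fluorescence over four to six exponential cycles gives percent efficiency as 100 × (10^slope − 1). Standards and samples should coincide within 70–110%. Copy estimates should also hold steady when the threshold is moved tenfold.

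The mechanism is unproven and the evidence narrow, so each master mix should be tried with and without carrier.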